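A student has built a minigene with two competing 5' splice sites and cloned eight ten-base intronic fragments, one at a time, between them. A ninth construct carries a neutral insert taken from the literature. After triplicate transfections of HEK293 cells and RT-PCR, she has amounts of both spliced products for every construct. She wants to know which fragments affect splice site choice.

Each measurement arises from the reporter's own preference plus the effect of its insert. Write distal use, distal / (distal + proximal), as D = B + e. Subtracting the control gives e(candidate) − e(control), which is the desired effect only if the control does nothing.

That is doubtful if it was chosen just for lacking exonic enhancers and silencers. Ten bases hold fifteen words of five to seven bases, and intronic motifs number in the hundreds. Between competing sites, these tend to suppress the intron-proximal one, making e(control) positive. An equally strong suppressor then scores zero, and an inert fragment resembles an enhancer.

To estimate B, screen six to nine unrelated ten-base controls, junctions included, against exonic and conserved intronic motifs. Transfect each in triplicate, since screening misses some activity. Openly reclassify those that both match a motif and shift as predicted, keeping unexplained outliers visible. Test fragments against the remaining controls' mean (t test, p below 0.01), then against the most suppressive of them. Bias depends on context, so measure it in this reporter.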